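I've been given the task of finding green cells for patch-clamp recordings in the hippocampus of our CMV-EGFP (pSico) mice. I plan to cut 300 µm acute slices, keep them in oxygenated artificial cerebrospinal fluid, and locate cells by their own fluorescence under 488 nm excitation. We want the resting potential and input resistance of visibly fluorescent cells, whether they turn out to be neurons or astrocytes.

The faint astrocytes I'd worry about in this line occur in fixed forebrain sections stained with anti-EGFP, where heating beforehand greatly improves the signal. My slices will be alive, and no antibody has to reach or bind anything. Retrieval has no role here, and 80°C would kill the cells.

I'll let the slices recover normally, use a transgene-negative slice to gauge autofluorescence at the same settings, and keep illumination low. Then I'll patch cells that are clearly above that background and record from them as usual.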